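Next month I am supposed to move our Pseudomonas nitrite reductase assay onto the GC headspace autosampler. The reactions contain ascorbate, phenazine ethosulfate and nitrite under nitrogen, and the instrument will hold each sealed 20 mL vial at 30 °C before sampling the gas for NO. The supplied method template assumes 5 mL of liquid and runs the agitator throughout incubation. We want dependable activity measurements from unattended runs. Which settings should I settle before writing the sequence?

I need to test the agitator against a motionless incubation before accepting the template. Kuenenia preparations give lower activity when shaken in this reaction mixture, even though a larger headspace gives higher activity. Our Pseudomonas enzyme and this instrument might respond otherwise, but an unchecked default could build an underestimate into every run.

I'll reduce the liquid to 0.3 mL as a starting point and fill all vials from one enzyme batch with the same anoxic technique. For each time point, three will be agitated and three will rest, all at 30 °C, with no-enzyme controls under both treatments. At two and four hours I'll measure the remaining nitrite and calculate control-corrected consumption rates. The NO peak alone would be a poor judge, since it reflects transfer into the gas as well as production.

Then I'll calibrate the NO response at the chosen volume and settings. I am writing the sequence with agitation disabled, and will enable it only for a rate increase that plainly exceeds the spread of the triplicates.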